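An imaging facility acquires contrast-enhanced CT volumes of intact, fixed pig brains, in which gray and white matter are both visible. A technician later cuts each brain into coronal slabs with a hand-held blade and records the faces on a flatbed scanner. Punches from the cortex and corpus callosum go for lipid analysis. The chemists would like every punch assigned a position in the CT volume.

Let S(x) be the position of pixel x at cutting, and let D describe tissue movement since CT. The desired mapping is T(x) = D⁻¹(S(x)).

Fitting one gentle surface assumes that D varies slowly everywhere. Yet the hemispheres can spread apart and probably slip longitudinally, whichever instrument imaged them. D can therefore change sharply at the fissure, giving two mappings:

T_left = D_left⁻¹ ∘ S and T_right = D_right⁻¹ ∘ S.

Estimate each using its own 3D hemisphere mask, comparing neighborhood self-similarity (MIND) because the contrasts differ. Solve for pose, affine terms, and in-plane offsets at about 32 control points. Since D is three-dimensional, conclude by solving for in-plane and depth offsets jointly. Tight depth bounds force false sideways corrections, so allow for the roughly 6.5 mm possible in human tissue.

Connected tissue requires a continuous result, which suggests T = wT_left + (1 − w)T_right. Let w pass from one to zero medially, keeping the callosum aligned and unfolded.

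This weighting and its use with pig CT are unvalidated, so test punch positions against independent landmarks.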